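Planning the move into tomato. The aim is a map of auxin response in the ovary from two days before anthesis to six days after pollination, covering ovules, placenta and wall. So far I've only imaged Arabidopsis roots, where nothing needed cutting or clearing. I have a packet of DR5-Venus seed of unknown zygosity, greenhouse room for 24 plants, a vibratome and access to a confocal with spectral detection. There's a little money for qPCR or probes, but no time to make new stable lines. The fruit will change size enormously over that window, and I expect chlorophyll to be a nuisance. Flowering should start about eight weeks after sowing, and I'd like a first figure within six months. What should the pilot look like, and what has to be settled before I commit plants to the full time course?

Sow now, keep 24 Venus-positive plants, and pilot on four. Check zygosity by copy-number qPCR, since dosage affects brightness.

- Sample at two days before anthesis, anthesis and six days after pollination. Embed in 5% agarose and cut 100 to 150 µm sections.
- Compare fresh sections with paraformaldehyde-fixed, ClearSee-treated ones, clearing routinely only if needed.
- Excite at 514 nm and unmix against non-transgenic ovaries, since phenolics fluoresce as well as chlorophyll.
- Confirm that applied auxin induces Venus in all three tissues. Where it doesn't, use Aux/IAA qPCR or probes.

Before committing, settle section orientation, tiling, non-saturating settings and reliable fruit set after emasculation and hand pollination. Then sample tagged flowers every two days from at least five plants, aiming to finish in month five.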